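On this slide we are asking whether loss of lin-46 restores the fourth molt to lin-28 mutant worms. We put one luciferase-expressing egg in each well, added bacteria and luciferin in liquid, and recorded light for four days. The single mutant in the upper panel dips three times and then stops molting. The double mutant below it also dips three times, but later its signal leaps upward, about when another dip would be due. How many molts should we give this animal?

It may have attempted four. A leap replacing a dip can mean that the pharyngeal cuticle failed to come off. Counting dips misses that attempt, and assuming a burst vulva may declare a living worm dead. So retrieve this animal from its well and examine its head and vulva under Nomarski optics. Its sisters on agar will mislead you, because they look normal there. Old cuticle anchored through the mouth plug confirms a defective fourth molt, which means partial suppression. Always look, since only endpoint microscopy of this genotype supports the link.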